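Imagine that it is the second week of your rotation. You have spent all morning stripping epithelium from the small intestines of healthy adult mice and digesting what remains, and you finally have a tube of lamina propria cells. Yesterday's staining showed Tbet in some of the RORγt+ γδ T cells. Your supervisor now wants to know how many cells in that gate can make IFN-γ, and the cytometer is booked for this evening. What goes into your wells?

Most of you will say PMA and ionomycin, and you would see hardly any IFN-γ. Some will suggest priming with IL-12. You would still undercount, mostly by missing cells that make IL-17 and IFN-γ at once.

The cytokine you want is IL-23. You associate it with IL-17, I know, but choose by what the cell responds to. We think these cells hold on to their IL-23 receptor after switching on Tbet.

So give them 40 nanograms per milliliter of mouse IL-23 for three hours, in complete medium at 37 degrees. Only then add monensin, as one microliter of GolgiStop per milliliter, along with PMA at 50 and ionomycin at 750 nanograms per milliliter. Wait three and a half hours, wash in cold PBS, and stain, including both cytokines and RORγt.

Within your live gate, add the percentages of IFN-γ single and double producers, and subtract your monensin-only background. The evidence favoring IL-23 over IL-12 is still slim, so prime a neighboring well with IL-12 at 20 nanograms per milliliter and see how large the gap is.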